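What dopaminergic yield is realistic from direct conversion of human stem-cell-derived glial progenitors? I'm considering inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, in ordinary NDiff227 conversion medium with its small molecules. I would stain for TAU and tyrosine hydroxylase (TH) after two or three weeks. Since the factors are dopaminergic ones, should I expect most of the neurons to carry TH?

These counts arise from two outcomes: a cell becomes a neuron, giving TAU staining, and that neuron may also acquire TH. The medium can change the second outcome greatly while barely affecting the first. With your plan, expect neurons, but only a few percent of them with TH.

In cocktail-free B27/Neurobasal, expect a similar neuron count with roughly a fifth TH-positive at day 14 and a third at day 21. More dividing cells will persist too. Adding the cocktail of CHIR99021, SMAD inhibitors and valproate to that base lowers the TH share, chiefly through its 2 µM CHIR99021. The base matters as well, so the full improvement takes both changes.

Keep the cells on 2 µg/mL doxycycline starting on day 1. Two days later, change to Neurobasal supplemented with 1:50 B27 without vitamin A, 1:100 non-essential amino acids, 1:100 L-glutamine and 1:500 penicillin-streptomycin. It also needs 0.5 mM dibutyryl-cAMP, 10 ng/mL NT3, 2 ng/mL GDNF and 2 µM LM22A4.

Use that whole recipe with none of the cocktail, and plan around one neuron in three at three weeks.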